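Does abundant data guarantee a complete answer? In bacteria with extreme GC content, assemblers that start from short reads can leave out entire gene clusters at high coverage, possibly because of library bias or collapsed repeats. Assembling long reads independently can reveal them. More generally, what an early step misses tends to stay missing until a different route is tried.

**Worked case.**

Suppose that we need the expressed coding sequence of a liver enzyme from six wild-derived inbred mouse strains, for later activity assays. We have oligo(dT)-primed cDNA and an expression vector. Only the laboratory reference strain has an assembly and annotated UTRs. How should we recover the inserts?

Every insert will descend from an initial copying step, which may favour some templates. Amplification thus corresponds to the short-read stage, and an inefficiently copied transcript to the omitted cluster. We could end up assaying a strain's minor enzyme as though it were the only one.

Plants show how this happens: even in an inbred line, duplicated first exons with unlike 5′ UTRs can make the commonest clone a consequence of primer choice. Whether these mice do likewise needs testing. Give every strain two separate reactions, with non-overlapping forward primers near the start codon and farther upstream, and a common 3′ UTR primer. Clone all product sizes and read about twelve clones from each. If the reactions disagree, sequence the locus and upstream DNA, and match transcripts to copies before selecting inserts.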